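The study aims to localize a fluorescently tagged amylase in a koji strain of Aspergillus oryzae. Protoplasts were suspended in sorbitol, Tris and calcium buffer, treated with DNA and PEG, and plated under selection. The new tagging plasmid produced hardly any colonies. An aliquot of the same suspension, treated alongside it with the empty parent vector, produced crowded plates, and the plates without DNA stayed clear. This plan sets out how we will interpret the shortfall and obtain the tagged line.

**Interpretation.** We will treat the shortfall as a problem with the new plasmid or its preparation. The buffer sugar becomes a suspect when a fungus has no demonstrated protocol and viable protoplasts yield almost nothing even with sound DNA. In that case, comparing mannitol, sorbitol and sucrose across PEG concentrations can uncover a working combination that regeneration counts would miss. Here the parent vector transformed the same cells in the same solutions, and the clear plates without DNA show that selection held. Sorbitol evidently supports transformation of this strain, so we will keep it.

**Checks.** We will measure the concentration and purity of the tagging plasmid, inspect a diagnostic digest on a gel, and sequence its marker and insert. A degraded or impure preparation will be replaced, and a faulty construct will be rebuilt.

**Repeat and decision.** We will repeat the unchanged procedure with both controls and compare transformants per microgram of DNA. If verified DNA still performs poorly beside the parent vector, we will examine whether the fusion impairs growth.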